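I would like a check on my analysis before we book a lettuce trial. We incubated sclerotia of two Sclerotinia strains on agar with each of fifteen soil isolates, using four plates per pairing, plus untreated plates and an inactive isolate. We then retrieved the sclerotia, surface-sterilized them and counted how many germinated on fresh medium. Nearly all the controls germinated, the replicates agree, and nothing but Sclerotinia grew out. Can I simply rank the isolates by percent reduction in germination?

A fungus that grows poorly beside an antagonist may be either dead or temporarily held back, and only removing it from the antagonist tells you which. That matters when a screen is scored by colony size during coculture. Such a ranking can overlook killers, and it needs a separate transfer to fresh medium.

Your counts, however, were made after the sclerotia had been cleaned and moved, with no antagonist growing out alongside them. They already measure the ability to recover, so go ahead with your ranking.

1. For each plate, calculate the fraction of sclerotia that germinated.
2. Calculate the reduction as 100 × (C − T)/C, where C is the mean untreated fraction for that strain and T is the treated fraction.
3. Report the mean and spread of the four plates, keeping the two strains separate.
4. Shortlist the isolates with the largest reductions beyond that of your inactive isolate.

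Confirm their identity and safety before they go onto lettuce. The trial will tell you whether fewer germinating sclerotia also means less disease.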